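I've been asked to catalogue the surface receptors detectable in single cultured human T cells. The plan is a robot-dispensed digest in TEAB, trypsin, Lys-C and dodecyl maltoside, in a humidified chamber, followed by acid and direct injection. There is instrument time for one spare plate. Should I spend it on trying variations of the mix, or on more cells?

Drying out is the obvious hazard with tiny droplets, but the humidified chamber takes care of that.

What bothers me is that my targets are held together by covalent cross-links, and nothing in the well opens them. Fragments that stay tethered don't have the masses a search predicts. Such a loss repeats in every sample, so replication can't repair it.

Receptor ectodomains are rich in disulfides. Their cysteine peptides would probably remain linked or oxidized, and a receptor with few other good peptides could drop off my list. More cells would only make me surer of a false absence.

So the plate goes to the mix, and the thing to vary is dithiothreitol (DTT). Included during digestion, it can restore cysteine peptides with no alkylation, probably because the closing acid holds them reduced. Some labs see a benefit and others don't, so I need my own evidence.

I'll set DTT-free wells beside 0.5, 1 and 2 mM fresh DTT, using cells of similar size. After digestion I'll bring them promptly to pH 2, keep them cold and shuffle the run order. I'll search with cysteine unmodified and no matching between runs, then pick the lowest dose at which cysteine precursors stop climbing, provided totals and cleavage hold up.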